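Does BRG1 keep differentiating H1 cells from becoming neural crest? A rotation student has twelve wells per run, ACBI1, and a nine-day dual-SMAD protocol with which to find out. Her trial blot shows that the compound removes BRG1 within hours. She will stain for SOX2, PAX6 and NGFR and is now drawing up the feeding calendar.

Final staining records an earlier decision. Suppose that decision is sensitive to BRG1 loss from time a to time b, with induction at zero.

Dosing starts at s and becomes functionally effective after a delay d, which includes protein removal and any chromatin lag. Washout at w restores function after a delay r. Covering the decision requires

s + d ≤ a and w + r ≥ b.

If sensitivity begins at induction, a = 0, so s must be negative however fast degradation is. Dosing at induction can therefore miss the phenotype.

She should begin 0.5 µM ACBI1 on day −1, confirm BRG1 loss with OCT4 and NANOG retained on day 0, and compare daily treatment with DMSO.

The two inequalities need separate tests. She should hold the end at day 9 while starting on days 0–3, then hold the start at day −1 while washing out on days 0–3, scoring NGFR-positive, SOX2/PAX6 double-negative cells throughout.

Leads under 24 hours are untested, and windows may vary between lines. Because ACBI1 has other targets, SMARCA4 knockdown should confirm the result.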